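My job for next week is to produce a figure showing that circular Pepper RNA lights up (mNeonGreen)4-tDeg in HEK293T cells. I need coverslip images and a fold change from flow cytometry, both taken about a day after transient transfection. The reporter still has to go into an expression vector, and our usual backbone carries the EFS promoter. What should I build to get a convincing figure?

The natural first move is to use our EFS backbone and trust the degron to clear unbound protein. In transiently transfected HEK293T cells, though, EFS makes this reporter bright without any Pepper, leaving only about twofold activation. Both of my image panels would be green. UbC gives a nearly dark background and roughly tenfold activation, which is what the figure needs.

I will put the reporter behind UbC, transfect triplicates with and without Pepper, and show both conditions at the same exposure. The fold change will be mean fluorescence with Pepper divided by that without.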